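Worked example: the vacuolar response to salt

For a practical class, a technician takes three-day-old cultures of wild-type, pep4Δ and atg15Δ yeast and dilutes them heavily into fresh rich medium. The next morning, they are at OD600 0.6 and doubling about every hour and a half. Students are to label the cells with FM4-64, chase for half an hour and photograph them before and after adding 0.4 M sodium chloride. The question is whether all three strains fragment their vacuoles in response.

The schedule can be used as written. What decides the chase is the state of the cells when they meet the dye. Although the starters were old, their descendants are dividing rapidly at low density, and half an hour ordinarily labels the vacuoles of such cells.

Staining cultures as they entered stationary phase would be another matter. Transport to the vacuole is then slow enough to call for roughly 3 hours in wild type. Both hydrolase mutants lag further behind, so their chases would have to be worked out individually, or dye still on its way could pass for fragmentation. Applying that long procedure here would only use up the class period while the cultures grew denser.

Have the students pulse, wash and chase for 30 minutes at 30 °C. They should photograph untreated cells, making the usual check that the rims surround the vacuoles seen in transmitted light. They then add salt and image every strain after the same interval, such as 10 minutes. The change in lobes per cell measures each strain's response.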